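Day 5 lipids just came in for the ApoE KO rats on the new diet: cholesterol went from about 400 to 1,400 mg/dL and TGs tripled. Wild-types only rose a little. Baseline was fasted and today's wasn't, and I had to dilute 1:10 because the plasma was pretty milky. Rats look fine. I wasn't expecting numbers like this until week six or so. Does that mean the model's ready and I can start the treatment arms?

Not yet. A rise this steep could be dangerous, so check the diet today. Rich Paigen diets (about 21% fat, 1.25% cholesterol, 0.5% cholic acid) can suddenly kill knockout rats within two weeks, apparently from pulmonary edema, while sparing wild-types. If yours is similar, return to chow and pilot a milder diet in a few knockouts for at least four weeks. Results vary between labs, so consult your vet and check breathing twice daily, euthanizing if it's labored.

These samples also aren't comparable with your baseline.

- Feeding may explain some milkiness and much of the triglyceride rise, but little of the cholesterol. Repeat with your baseline fasting duration and sampling time. Withdraw any diet if lipids keep climbing steeply.
- Turbidity can inflate colorimetric readings. Run a sample blank and check that 1:10 and 1:20 dilutions agree after correction. Mix well, since the fat floats.

Confirm the diet is tolerated first. For a lipid-lowering study, sample weekly until two fasted results agree within roughly 15 to 20%, then randomize by cholesterol, sex and weight. For plaque prevention, a confirmed fasted rise is enough. For regression, first confirm aortic root lesions in a few animals, usually after 12 to 20 weeks.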